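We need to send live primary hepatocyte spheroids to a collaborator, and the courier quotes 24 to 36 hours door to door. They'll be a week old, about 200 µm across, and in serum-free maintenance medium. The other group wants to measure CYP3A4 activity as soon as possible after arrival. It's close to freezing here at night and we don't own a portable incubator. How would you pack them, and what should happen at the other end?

I'd ship them live and warm, in an insulated box with phase-change packs rated for about 32 to 37 °C. Your main danger is freezing, so choose a shipper rated for at least 48 hours in winter. If you can't get warm packs, 20 to 22 °C packs are a reasonable alternative, though recovery may take longer.

Feed them the day before. Put 20 to 50 spheroids in each low-binding 2 mL screw-cap tube, filled almost completely with gas-equilibrated maintenance medium containing 15 to 25 mM HEPES. Pooled spheroids can fuse, so use one per small tube if they must stay separate. Bag the tubes with absorbent, surround them with conditioned packs, and include a temperature logger and spare medium. Test the box outdoors first, and ship early in the week.

On arrival, your collaborators should let the spheroids settle, transfer them with wide-bore tips into warm medium in ultra-low-attachment plates, and check their appearance. They can take a first CYP3A4 reading after 2 to 4 hours, but should treat it as provisional and repeat at 24 and 48 hours, since transport can depress activity. The nonlytic luciferin-IPA assay allows repeated readings, with ATP measured at the end.

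Keep some of the batch at home and assay it on the same schedule, so you can see what the journey cost.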